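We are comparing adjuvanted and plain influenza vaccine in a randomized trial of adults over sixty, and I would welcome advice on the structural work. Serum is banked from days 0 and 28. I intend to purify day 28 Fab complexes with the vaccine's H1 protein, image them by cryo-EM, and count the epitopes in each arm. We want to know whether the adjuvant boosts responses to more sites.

That count could misrank your arms by including existing antibodies and missing recalled ones. Memory cells can respond through avidity even when their Fabs grip the vaccine protein too weakly to survive purification.

Add H1 proteins resembling your participants' earlier exposures. Image days 0 and 28 separately on every protein, including the vaccine's. For each person, tally sites that emerged or strengthened on any protein, and only then compare arms. Evidence on such misses is scant, so pilot several donors per arm and confirm added sites by paired serum competition.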